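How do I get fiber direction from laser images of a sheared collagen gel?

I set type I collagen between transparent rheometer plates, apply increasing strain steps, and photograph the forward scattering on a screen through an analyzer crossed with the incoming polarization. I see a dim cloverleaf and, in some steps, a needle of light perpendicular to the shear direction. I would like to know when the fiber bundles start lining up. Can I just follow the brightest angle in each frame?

Every frame contains light scattered by the whole beam path, including both plates. That hardware can draw a needle just where aligned bundles would put one, even through a crossed analyzer. Following the brightest angle could therefore mean following your glass.

The essential check is a set of images with no gel, taken with the bottom plate turned to several different positions. The needle can come and go as different glass enters the beam, so a single empty image may miss it. Match your experimental exposure, gain, polarizers, and beam location, and ideally try several top plate positions too. Seeing the needle only at big strains proves little, since plate travel and gel birefringence have changed as well.

If the empty cell shows needles, clean the optics or pick a clear stretch of plate, then run a fresh gel. Should the artifact persist, exclude wedges wide enough to cover it in the blanks. Use the same wedges throughout and mark their pixels as missing, because zeros would create false dips. Don't rely on subtracting a reference frame, which represents just one plate angle.

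Next, assign each pixel q = (4π/λ)sin[arctan(r/L)/2], using wavelength λ, distance r from the beam center, and gel-to-screen distance L. Choose one q interval beyond the beam stop that shows the cloverleaf, and average intensity by azimuth within it. Give lobe directions only when every peak is repeatably identifiable, opposing peaks sit roughly 180° apart, and modest wedge adjustments don't move them. A covered lobe is unresolved and may still exist.

Your legend should list the blanks, confirmed artifacts, and excluded angles. For old runs without controls, say that the needle's source is undetermined.

Support for this warning is thin and gives no failure rate, so let your blanks decide. A needle that never appears in them, survives cleaning and a new loading, and responds consistently to strain should stay in the analysis. It reports micron-scale organization, so confirm fibril alignment separately, for example by birefringence.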